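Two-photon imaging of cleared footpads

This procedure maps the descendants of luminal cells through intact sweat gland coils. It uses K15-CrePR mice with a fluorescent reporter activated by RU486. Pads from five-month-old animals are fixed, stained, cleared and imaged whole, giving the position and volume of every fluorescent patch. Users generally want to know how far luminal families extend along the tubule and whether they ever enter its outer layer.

1. Give RU486 daily on postnatal days 5–9. K15 specificity appears to broaden later, so even two days of adult dosing marks myoepithelium too, and imaging cannot reveal a patch's origin.
2. Stain day-22 pads for K8 and p63. Require luminal labeling clearly above vehicle and almost no labeled myoepithelium, because stray cells persist for months.
3. Age littermates to five months without redosing, since the label is inherited. Keep separately housed vehicle controls to measure leak.
4. Check the age effect against adult-induced mice carrying your reporter, because results vary between labs.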